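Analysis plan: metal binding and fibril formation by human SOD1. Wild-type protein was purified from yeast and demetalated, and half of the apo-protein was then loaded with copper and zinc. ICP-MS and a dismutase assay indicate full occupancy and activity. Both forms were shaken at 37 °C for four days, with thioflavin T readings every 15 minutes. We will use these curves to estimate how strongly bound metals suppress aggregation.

Flat curves can arise from metal binding or from modification during loading, because copper can irreversibly oxidize free cysteines while leaving occupancy and activity normal. Such protein can resist aggregation even where cell-metalated SOD1 aggregates, although the link to oxidation is correlational. We will therefore compare thiols in as-isolated, apo and reloaded protein by maleimide-PEG gel shift. We will also assay reloaded and re-stripped samples under conditions that aggregate as-isolated protein. We will credit metals only if thiols survive and stripping restores aggregation. Otherwise, we will compare as-isolated with apo-protein and report measured occupancy.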